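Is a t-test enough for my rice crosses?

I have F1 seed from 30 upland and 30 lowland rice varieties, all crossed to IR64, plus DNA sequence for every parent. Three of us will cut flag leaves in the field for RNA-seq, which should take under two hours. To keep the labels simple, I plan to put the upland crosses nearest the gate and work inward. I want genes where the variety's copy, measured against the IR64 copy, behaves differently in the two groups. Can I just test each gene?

**Best answer:** Testing the ratios directly is the usual choice, but it assumes that IR64 absorbs every effect of sampling conditions. It absorbs only those that change both copies by the same factor. Where one copy is more sensitive to heat, light or the clock, the ratio changes as you walk. Even in 90 minutes, such genes can outnumber those that differ between populations, and your layout would credit them to ecotype.

Fix this before sowing. Put an upland cross beside each lowland cross, randomise the pairs within blocks, and have each cutter finish one pair before starting another. Write down who cut each leaf, where, when and in what order. Shuffling libraries later won't achieve the same thing.

For counting, find SNPs in the parental DNA and phase them to IR64. Discard reads that map differently once their alleles are swapped. In each sample, require both alleles, ten or more reads, and |log2 ratio| < 2, accepting that you lose some real extremes. A read covering several SNPs counts once for its gene.

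Before testing, graph ecotype against cutting order. If the groups ended up in separate stretches, call the result confounded and recut in alternation. Neither regression nor a lack of trends within groups can clear it.

If they overlap, use precision weights to fit:

log2(variety/IR64) = ecotype + block + cutter + cubic of order for each cutter

Include covariates such as latitude of origin, and lower the polynomial's degree if each person has few samples. Publish the number of genes responding to order beside the ecotype number, and compare estimates with and without order. A straight-line trend biases the naive estimate by its slope times the difference in the groups' average cutting times.

Finally, verify that each sample's log ratios are roughly balanced around zero, that scatter exceeds counting noise, and that any siblings match best at shared haplotypes. That validates only the counting. Your hits will support cis divergence in flag leaves in that field, without proving upland adaptation.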